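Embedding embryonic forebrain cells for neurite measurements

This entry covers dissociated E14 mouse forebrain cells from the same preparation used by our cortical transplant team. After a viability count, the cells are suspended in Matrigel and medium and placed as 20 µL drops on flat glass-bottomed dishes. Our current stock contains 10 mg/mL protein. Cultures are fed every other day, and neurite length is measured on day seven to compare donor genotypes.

Use the standard firm gel. Rich Matrigel can cause inconsistent fill and border gaps when densely packed cells are grafted into a small cortical cavity, where 1 part to 4 parts medium is the starting mix. That advice has mixed support across labs and needs a local pilot. These drops sit on flat glass, with no walls to support them or host border to meet.

1. Mix equal volumes of Matrigel and cell suspension on ice. This gives 5 mg/mL, above the usual 3-4 mg/mL minimum for firmness.
2. Record the lot concentration, because the same ratio gives different gels from different stocks.
3. Dispense with chilled tips so that the mixture does not set during pipetting.
4. Incubate at 37°C for about 30 minutes in a humidified incubator, so that drops gel without drying.
5. Add warm medium down the side of the dish to avoid dislodging them.
6. Inspect a spare drop after the first feed to confirm that this lot holds. Increase the Matrigel fraction if it slumps.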